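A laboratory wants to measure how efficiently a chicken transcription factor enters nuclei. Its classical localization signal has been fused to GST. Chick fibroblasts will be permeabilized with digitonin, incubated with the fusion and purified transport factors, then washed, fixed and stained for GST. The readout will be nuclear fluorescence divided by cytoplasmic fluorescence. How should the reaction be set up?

Start with what the antibody detects. The nucleus contributes imported cargo, N. The cytoplasm contributes a baseline, C, plus cargo stuck to cytoplasmic remnants, S, which survives washing. The measured ratio is therefore N/(C + S). When S equals C, import looks half as strong as it is.

Because S builds up during incubation, the remedy belongs in the transport mix. Omitting detergent to protect the envelope leaves S untouched. Instead, include 0.01% Triton X-100. At about 0.16 mM, below its critical micelle concentration, it can suppress sticking while nuclei still accumulate cargo.

Combine it with 1 µM each of cargo, importin α, importin β1 and NTF2, 2 µM Ran and an energy-regenerating system. Incubate for 60 minutes at room temperature, wash, fix and measure at least 30 cells.

Support is only qualitative and limited to human cells, so compare no blocker, 1% BSA and Triton in these fibroblasts. Stain for an intranuclear protein without further permeabilization, using 0.25% Triton as a positive control. Choose the cleanest condition that excludes both antibody and a cargo-sized dextran.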